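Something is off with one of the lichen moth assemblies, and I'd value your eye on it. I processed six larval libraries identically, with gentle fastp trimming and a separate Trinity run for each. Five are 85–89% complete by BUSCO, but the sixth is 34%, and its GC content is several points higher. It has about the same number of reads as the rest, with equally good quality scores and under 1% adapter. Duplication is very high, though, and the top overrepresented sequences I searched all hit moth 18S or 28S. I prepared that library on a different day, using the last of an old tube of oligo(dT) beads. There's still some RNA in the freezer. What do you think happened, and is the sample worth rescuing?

The poly(A) selection almost certainly failed, probably because of those old beads, and yes, it's worth rescuing. Ribosomal RNA has taken most of the reads, which explains the duplication and higher GC and leaves too little mRNA coverage to assemble.

To confirm, run SortMeRNA on a million reads from this library and a good one. I'd expect well over half to be ribosomal here, against perhaps a few percent in the other.

Then check the frozen RNA on a Bioanalyzer or TapeStation, since degradation could have contributed. Insect 28S usually splits on heating and runs alongside 18S, so look for a sharp peak and little smearing rather than trusting the RIN. If it's intact, remake the library with fresh beads and the same protocol as the other five, and check rRNA with a shallow run if you can. If it's degraded, extract from another larva, or use rRNA depletion with probes suited to insects, accepting that it won't be directly comparable for expression.

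Sequencing the existing library deeper would mostly buy more rRNA. If you can't remake it, filter out the rRNA and, provided these are all one species, assemble the six together. The remaining reads may still support expression analysis if you have several million and the sample sits with its replicates on a PCA.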